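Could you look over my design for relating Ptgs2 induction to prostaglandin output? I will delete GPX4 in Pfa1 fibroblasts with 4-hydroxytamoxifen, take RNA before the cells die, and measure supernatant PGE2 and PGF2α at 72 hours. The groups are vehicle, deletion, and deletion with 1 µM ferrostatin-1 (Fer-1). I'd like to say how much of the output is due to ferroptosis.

Add a fourth group given only Fer-1. At this dose and time it lowers prostaglandin release from healthy Pfa1 cells, so returning to vehicle levels cannot establish ferroptosis dependence. Count cells to see whether fewer cells explain the drop. Also incubate and assay cell-free medium, since medium contains oxylipins and live cells deplete many of them. Before relating either prostaglandin to Ptgs2, require it to exceed both medium and live-cell supernatant to count as net release. Wherever Fer-1 measurably lowers the baseline, judge rescue against Fer-1 alone.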